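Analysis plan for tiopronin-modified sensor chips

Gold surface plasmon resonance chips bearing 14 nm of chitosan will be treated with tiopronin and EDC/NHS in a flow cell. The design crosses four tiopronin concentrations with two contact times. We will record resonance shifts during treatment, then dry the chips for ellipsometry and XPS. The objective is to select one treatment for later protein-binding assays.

The chitosan is held only by adsorption, on a metal that binds thiols strongly. Excess tiopronin may therefore replace it, increasing sulfur while removing the coating. Resonance shifts combine material gained and lost, so they cannot settle the matter.

Integrity will be the first criterion. Each contact time will have buffer-only, EDC/NHS-only and tiopronin-only controls under identical flow, with all final solutions near pH 6.5. A treatment will be excluded if dry thickness falls below its buffer control by more than replicate scatter. An accompanying increase in Au 4f will be read as detachment. Gold thiolate near 162 eV will also exclude a treatment, but its absence will not rescue one, since thinning and gold exposure precede it.

Eligible treatments will be scored as total sulfur multiplied by the 164 eV share of S 2p area. We will select the lowest concentration reaching the plateau and verify that film and thiol persist in running buffer. Excluded chips will receive no loading estimate. Displacement will be reported as an interpretation, because these measurements do not observe it directly.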